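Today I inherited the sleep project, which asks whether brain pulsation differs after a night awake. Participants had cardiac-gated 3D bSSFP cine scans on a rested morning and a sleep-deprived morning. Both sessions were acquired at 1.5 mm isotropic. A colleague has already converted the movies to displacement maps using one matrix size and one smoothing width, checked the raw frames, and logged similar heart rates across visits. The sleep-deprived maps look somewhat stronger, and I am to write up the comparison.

Before accepting a larger amplitude, I should ask whether the acquisition could have manufactured it. With intensity-driven estimators such as phase-based optical flow, that can happen when voxels are coarser than around 1.8 mm. The proposed explanation, still unproven, is that signal variation in voxels containing both brain and fluid gets interpreted as travel. Equal matrices and smoothing would not have protected us if the second morning had used a coarse protocol.

Here, though, both mornings were acquired at 1.5 mm. That is inside the recommended range, and there is no resolution difference to produce a session difference. I have no need for a cross-resolution calibration or an adjustment to the maps.

I will do the ordinary paired analysis. Using the same anatomical regions at both visits, I will mask anything moving more than 1.5 voxels, extract peak displacement, and subtract each person's rested value from their sleep-deprived value. I will report the mean difference with its confidence interval. If that supports an increase, I will describe it as greater apparent displacement after sleep loss.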